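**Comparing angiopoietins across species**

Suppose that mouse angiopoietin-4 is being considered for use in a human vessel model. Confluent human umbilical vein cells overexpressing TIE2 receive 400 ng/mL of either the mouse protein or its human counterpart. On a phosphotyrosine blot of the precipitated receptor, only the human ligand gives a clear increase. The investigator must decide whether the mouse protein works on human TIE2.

A blot cannot establish species restriction, because it averages a small activated pool at cell contacts with all the unresponsive receptor. Stimulate confluent monolayers for one hour, fix them, and co-stain for total TIE2 and phospho-TIE2 (Tyr992). Outline junctions without viewing the phospho channel, subtract background, and divide phosphorylated by total signal. A ratio consistently above vehicle across at least three independent experiments indicates agonism, however flat the blot. Few ligands have been examined this way, so verify the staining by TIE2 knockdown.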